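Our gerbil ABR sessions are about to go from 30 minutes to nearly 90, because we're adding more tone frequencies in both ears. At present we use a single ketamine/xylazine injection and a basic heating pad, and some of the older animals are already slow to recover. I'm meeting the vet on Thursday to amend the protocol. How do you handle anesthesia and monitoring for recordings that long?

I'd keep ketamine/xylazine for comparability with your existing data, and add planned top-ups and feedback-controlled warming. A common starting point is a quarter to a third of the induction ketamine dose every 30 to 45 minutes, guided by toe pinch. Repeat xylazine sparingly, since it drives bradycardia and slow recovery. A subcutaneous line lets you dose without disturbing the electrodes.

Hold rectal temperature at 37 to 38 °C, because cooling delays both ABR peaks and waking. Give oxygen, eye lubricant and about 1 mL of warm subcutaneous saline. Monitor saturation and heart rate continuously, and log breathing and reflexes every 10 to 15 minutes. Test the equipment for electrical noise beforehand.

On Thursday, bring recovery times by age and ask about lower doses for older animals, stopping criteria and atipamezole reversal, typically 0.1 to 1 mg/kg, timed well after the last ketamine. Recover animals in a warmed cage, watching until they walk normally.

If older gerbils still struggle, use two sessions several days apart, or isoflurane at around 1 to 2%. Recovery is faster with isoflurane, but it can raise thresholds, so use the same agent across age groups.

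Record essential frequencies in both ears first in case you must stop, and repeat an opening click measurement at the end to check for drift.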